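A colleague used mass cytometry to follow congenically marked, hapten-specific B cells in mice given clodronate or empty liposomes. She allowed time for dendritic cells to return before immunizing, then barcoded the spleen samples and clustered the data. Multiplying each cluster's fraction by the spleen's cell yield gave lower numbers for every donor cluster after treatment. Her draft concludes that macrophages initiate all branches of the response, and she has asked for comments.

Scaling clusters to whole spleens is conventional, but it builds any overall B cell loss into every result. Clodronate can leave that compartment depleted after dendritic cells recover. A pool one quarter its normal size would make a proportionally normal cluster appear fourfold impaired, whatever the instrument.

She should give total B cell numbers their own panel. If these dropped, she should divide each donor cluster's events by all B cell events under the same barcode and multiply by 100. That denominator must include CD138-positive, CD19-dim cells, or be restricted to host B cells if donors contribute substantially. She can then test log percentages with experiment as a blocking factor. A selective claim is supported where a cluster stays reduced and also loses ground within the donor population.

Findings on this loss are sparse and inconsistent across labs, so she needs unimmunized recipients in both arms. Comparable donor frequencies validate the percentages, while comparable donor numbers despite host depletion vindicate counts. Failing both, she should scale counts to each arm's average unimmunized donor number.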